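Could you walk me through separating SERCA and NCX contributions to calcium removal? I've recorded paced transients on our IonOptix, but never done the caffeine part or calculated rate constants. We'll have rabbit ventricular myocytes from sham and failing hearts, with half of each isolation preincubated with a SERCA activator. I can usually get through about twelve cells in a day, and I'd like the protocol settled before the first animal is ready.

Compare paced and caffeine decays in each cell. Paced decay reflects all removal pathways, while sustained caffeine prevents net SR uptake, leaving mostly NCX.

- Pace Fura-2-loaded cells to steady state at 0.5 Hz and 35 to 37°C in Tyrode's with 1.8 mM calcium, then average ten transients.
- Stop pacing and, after a fixed two seconds, apply 10 mM caffeine for 15 seconds or until decay is complete. Use a fast local outlet, because bath exchange is too slow.
- Fit single exponentials from about 80% to 10% of each amplitude, and take k = 1/tau.
- Calculate kSERCA as kPaced minus kCaffeine. Its fractional contribution is kSERCA/kPaced.
- In a subset, reload by pacing and repeat caffeine in sodium-free, calcium-free solution or 10 mM nickel, recording for a minute. Subtract this slow rate from kCaffeine to get kNCX.

Expect roughly 70% SERCA and 25 to 30% NCX in healthy rabbit cells, shifting towards NCX in failure. Report absolute rates too, since either pathway can change the percentages. An activator should raise kSERCA with little effect on kCaffeine.

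Alternate six vehicle and six treated cells daily, with matched incubation times and drug in the perfusate. Use a fresh aliquot after each cell, and nest cells within animal in the analysis. Beforehand, check your switching with dye, aiming for exchange within about 200 ms.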